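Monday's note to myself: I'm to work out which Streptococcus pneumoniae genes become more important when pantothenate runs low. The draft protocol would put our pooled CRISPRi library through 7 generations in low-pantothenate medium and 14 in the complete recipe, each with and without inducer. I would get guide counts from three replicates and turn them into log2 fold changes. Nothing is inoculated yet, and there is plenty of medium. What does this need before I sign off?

My instinct is to halve the complete-medium values and subtract. But fold changes in a pooled pneumococcal CRISPRi library don't scale linearly between 7- and 14-generation conditions. Halving would leave differences that I could easily misread as pantothenate biology.

Since nothing has started, the cheapest answer is to stop both media at 7 generations, with the same inoculum and handling. Then I can fit ~ medium * induction in DESeq2 and test the interaction without any duration adjustment.

If I'm overruled, I'll plot long against short values, with near-empty guides colored. A straight line of slope about two lets me divide. A bend limited to the colored points means reporting those as bounds and scaling the rest. Anything else means harvesting one medium at both lengths, handled alike, since I couldn't otherwise tell duration from a real medium effect. I'd keep a mismatch that vanished in that control, and rerun with equal generations if it survived.

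That is a lot of avoidable work. I'm changing the draft to 7 generations for both.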